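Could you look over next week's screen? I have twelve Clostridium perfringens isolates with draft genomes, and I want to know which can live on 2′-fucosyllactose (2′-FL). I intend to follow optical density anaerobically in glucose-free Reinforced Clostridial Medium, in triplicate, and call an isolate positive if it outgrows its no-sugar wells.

Test in yeast-Casitone medium before calling anything negative. C. perfringens strains that appear unable to use 2′-FL in your broth consume it there.

Grow them for 48 h with and without 1% 2′-FL, alongside sterile medium and a known user. Count sugar loss on thin-layer chromatography plus extra growth or acid as use.

If a remaining negative has an intact GH95 fucosidase gene, check for both predicted secretion and a fucosyllactose transporter. Save further media mainly for isolates with either. Next week, put all twelve into yeast-Casitone.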